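A hasty reader, seeing enzyme-deficient beetle larvae survive better on replacement enzyme than on vehicle, credits the whole gain to catalysis. Yet boiled enzyme or an unrelated protein also helps, probably as accessible food. An enzyme is a quantity of protein as well as a catalyst, and omitting it removes both.

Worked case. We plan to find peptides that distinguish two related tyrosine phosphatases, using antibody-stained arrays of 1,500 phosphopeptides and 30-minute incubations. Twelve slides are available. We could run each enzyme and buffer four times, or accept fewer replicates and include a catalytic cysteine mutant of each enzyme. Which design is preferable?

The first design, like the feeding test, changes protein and activity together, so effects of either are assigned to activity. Buffer corresponds to vehicle, although the incidental effect here would be obstruction of the antibody. The stickier enzyme could appear to have extra substrates in every replicate.

Choose the second design, because reduced staining does not prove phosphate removal. An inactive mutant can yield more hits than its active parent, though the evidence is slight and the cause unknown. Match their concentrations. Unlike boiled enzyme, cysteine mutants can trap true substrates, so investigate shared hits instead of subtracting them. Probe treated slides for each enzyme. Finally, test the discriminating peptides in solution with both phosphatases, stop timed samples with 1% trifluoroacetic acid, and compare product formation by HPLC.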